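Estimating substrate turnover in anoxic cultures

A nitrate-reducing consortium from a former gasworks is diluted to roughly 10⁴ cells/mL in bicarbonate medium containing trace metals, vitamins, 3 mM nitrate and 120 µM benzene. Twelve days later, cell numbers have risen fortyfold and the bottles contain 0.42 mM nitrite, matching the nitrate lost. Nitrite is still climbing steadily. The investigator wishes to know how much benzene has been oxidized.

Probably little or none has. After heavy dilution, community members that cannot attack benzene may grow first, producing several tenths of a millimolar nitrite. They apparently use additives such as vitamins, although this rests on timing alone. Benzene oxidation tends to begin later, as nitrite accumulation slows. Dividing nitrite by 15, or by 10 to allow for biomass, therefore assigns unrelated respiration to benzene. Subtracting the background does not rescue the conversion, which can then underestimate consumption severalfold.

Report the present result as nitrate-reducing activity. Measure benzene by gas chromatography, together with nitrate and nitrite, in many replicates and in uninoculated, benzene-free and vitamin-free controls. Plot nitrite against nitrate consumed, find where the slope drops below one, and confirm that benzene loss starts there. No fixed nitrite concentration marks this transition.

Similar nitrite without benzene indicates other donors. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Compare the excess over benzene-free controls with 30 electrons per benzene lost, allowing for biomass.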